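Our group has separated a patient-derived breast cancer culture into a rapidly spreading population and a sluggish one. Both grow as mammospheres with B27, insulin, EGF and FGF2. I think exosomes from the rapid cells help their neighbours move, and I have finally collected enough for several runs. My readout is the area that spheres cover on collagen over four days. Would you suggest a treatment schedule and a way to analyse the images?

Build your first run around taking away some of the sluggish cells' exosomes and replacing them with donor ones. Those cells supply themselves already, and mammosphere medium stimulates them strongly, so extra exosomes may change nothing even if they are active.

Before using your stock, expose the recipients to a range of concentrations of the exosome biogenesis inhibitor GW4869, including 10–20 µM. Pick one that leaves them healthy for all four days, then count released vesicles and correct for cell number. An incomplete reduction is normal. If only toxic doses reduce release, stop, because this design won't help.

For the main assay, keep DMSO constant and divide the spheres four ways. Two sets get vehicle, with either plain liposomes (A) or donor exosomes (B). The other two get continuous GW4869, again with liposomes (C) or donor exosomes (D). The donor cells themselves should never see the drug. Dose at 10 µg/mL of exosomal protein on plating and repeat at 48 hours. Image immediately and then daily, scaling each sphere's migrated area to its first image.

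Your main result is D − C, the movement that donor exosomes restore. Report it alongside A − C for the drug's effect and B − A for addition alone. Provided the drug clearly slows migration, express recovery as (D − C)/(A − C). Repeat independently and test the interaction, (D − C) − (B − A), to learn whether exosomes matter more after suppression.

A response confined to inhibited spheres means donor exosomes can cover a shortfall. Whether they outperform the recipients' own needs another inhibited set given an equal dose of those. A slowdown that exosomes cannot reverse might reflect disturbed ceramide metabolism, so follow it up by knocking down RAB27A.

Support for this strategy is limited to a little glioma culture work, and the saturation explanation is unconfirmed. In your cells, it is worth testing reduced supplements, tracking proliferation and running a mock preparation from cell-free medium.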